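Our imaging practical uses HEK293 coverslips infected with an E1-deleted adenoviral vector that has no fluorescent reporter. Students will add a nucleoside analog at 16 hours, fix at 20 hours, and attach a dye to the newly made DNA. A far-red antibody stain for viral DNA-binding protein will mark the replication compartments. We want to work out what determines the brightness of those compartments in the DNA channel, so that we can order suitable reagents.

Signal requires synthesis, incorporation and detection, so brightness above background scales as new DNA × analog incorporated per unit DNA × fraction reacted.

With the familiar analog EdC, the second factor is nearly zero in HEK293 or HER911, however well the vector replicates. Using 5-vinyl-2′-deoxyuridine (VdU) restores incorporation, but conventional tetrazines leave the third factor tiny. Acridine orange–6-methyl-tetrazine (AO-6MT) raises it by intercalating.

Therefore, pulse with 50 µM VdU, then stain fixed, permeabilized cells with fresh 50 µM AO-6MT in PBS for 4 hours at 37°C. Infected coverslips stained without VdU define background.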